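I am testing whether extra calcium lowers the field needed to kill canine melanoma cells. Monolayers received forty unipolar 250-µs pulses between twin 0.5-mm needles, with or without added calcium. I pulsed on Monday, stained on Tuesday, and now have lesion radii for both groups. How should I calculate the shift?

Radii like these reflect both the field during pulsing and everything cells do afterward. Long pulses can sheathe a narrow cathode in bubbles, altering that field unpredictably. Overnight, dead cells lift away and survivors spread inward, raising apparent thresholds.

Collect new radii using a 1.2-mm cathode and propidium at 2–4 hours. Measure from the 0.5-mm anode's center, perpendicular to the line connecting the electrodes. Multiply voltage by the remodeled field per volt at each border, then compare groups. Because labs report inconsistent outcomes, inspect for gas and verify the timing under both conditions.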